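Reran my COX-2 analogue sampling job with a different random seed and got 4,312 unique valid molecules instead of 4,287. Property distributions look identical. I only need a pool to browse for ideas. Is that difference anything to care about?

No, that's ordinary sampling variation. A different seed draws a different set of molecules, so the numbers of duplicates and invalid structures shift a little. A gap of 25 is about 0.6%, and with matching property distributions, either pool is fine to browse.

Similar counts don't mean the runs contain the same molecules, so you may get extra ideas for free by merging them and deduplicating on canonical SMILES. To make the pool easier to get through, cluster it by fingerprint or scaffold, look at one or two from each group, and dig into the ones you like.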